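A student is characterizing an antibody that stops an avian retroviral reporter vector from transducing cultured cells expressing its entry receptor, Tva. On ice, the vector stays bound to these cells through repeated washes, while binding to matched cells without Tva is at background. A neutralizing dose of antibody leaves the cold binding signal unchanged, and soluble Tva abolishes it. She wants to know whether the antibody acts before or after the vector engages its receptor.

**1. What would a hurried assessment get wrong?**

It would dismiss her result merely because it was obtained on ice. That objection belongs to viruses that attach in stages, such as cytomegalovirus. Their cold signal may consist largely of heparan sulfate tethering, so an inhibitor can leave it intact while removing perhaps half the particles held at 37°C. Such cases call for warm binding counts and a separate penetration score, although the evidence on how often this happens is slight.

Her signal, however, withstands washing and requires Tva. The assay already detects firm engagement of the entry receptor, with no appreciable tethering background to conceal a loss.

**2. How should she complete the experiment?**

She should use the ordinary cold assay. She preincubates vector for two hours at 37°C with buffer, a neutralizing dose of antibody, or a matched inactive antibody, and divides each mixture between binding and transduction measurements. For binding, she chills the mixtures, leaves them on cells on ice for 60 to 90 minutes, washes, fixes and counts particles per cell.

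Cells without Tva define background, and soluble Tva shows that the assay can detect blocked binding. She subtracts background and divides treated counts by control counts. A ratio near one across replicates, together with reduced transduction, supports action after receptor binding. Her question does not require an added warm binding arm.

**3. What can she conclude, and how could she narrow it down?**

She can write that the antibody spares binding to Tva and inhibits a subsequent step. She cannot yet name that step.

To go further, she can bind untreated vector on ice, wash, add antibody and warm the cells. Continued inhibition shows that the antibody can act on particles already bound. She can then try a brief polyethylene glycol pulse. If it restores transduction without boosting controls, fusion or the uptake preceding it is implicated. Failure to rescue would leave the step unresolved.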